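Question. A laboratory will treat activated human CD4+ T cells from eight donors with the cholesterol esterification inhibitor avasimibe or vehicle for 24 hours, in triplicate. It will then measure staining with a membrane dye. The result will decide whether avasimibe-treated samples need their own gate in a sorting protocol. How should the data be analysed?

Model answer. A lone inhibitor paired with a membrane readout often leaves the cause ambiguous, because the drug may alter more lipids than intended. Indeed, avasimibe also suppresses glucosylceramide synthase in these cells, elevating ceramide and reducing hexosylceramide. Anyone crediting a staining change to esterification would need both lipid measurements, and comparisons with pactimibe, which spares the synthase, and eliglustat, which targets it.

That error arises only when a mechanism is claimed. This laboratory needs to know whether treated cells stain differently, and the gate would move equally whichever enzyme was responsible. The two conditions suffice. Average the triplicates' log median intensities, calculate each donor's drug-minus-vehicle difference, and report the mean with its confidence interval, using eight as the sample size. Set a separate gate if the shift would misclassify cells.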